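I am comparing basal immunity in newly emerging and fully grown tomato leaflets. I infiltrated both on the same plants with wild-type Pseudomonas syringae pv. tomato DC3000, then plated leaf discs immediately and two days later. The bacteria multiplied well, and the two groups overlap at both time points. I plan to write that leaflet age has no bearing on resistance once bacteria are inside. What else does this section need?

It needs a comparison using an existing coronatine-deficient (cor−) strain. Wild-type DC3000 can grow equally in tissues that differ in resistance, probably because coronatine turns down salicylic acid defenses. This happens inside the leaf, so infiltration does not avoid it. The leaf-age evidence comes from Arabidopsis and is mixed between labs, so you must test whether it carries over to tomato.

1. Infiltrate cor− and its wild-type parent into separate leaflets of both ages on the same plants. Pilot OD600 0.0002 in 10 mM MgCl₂, and confirm matching initial counts.
2. At 48 hours, take eight samples per age and strain, each containing four discs from separate leaves. Perform three independent experiments.
3. For each strain, subtract mature from young mean log₁₀ CFU/cm² and calculate a confidence interval. Test the age × strain interaction.

Base your conclusion chiefly on cor−. A positive difference with that strain alone indicates that older leaflets have extra resistance which the wild type overcomes. For now, write only that wild-type growth was similar.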